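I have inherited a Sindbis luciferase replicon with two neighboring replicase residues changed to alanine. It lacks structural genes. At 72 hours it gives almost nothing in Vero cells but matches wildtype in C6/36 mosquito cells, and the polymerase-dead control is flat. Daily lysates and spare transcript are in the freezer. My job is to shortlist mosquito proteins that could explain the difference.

My shortlist would assume that mutant RNA made the light. Yet wildtype revertants can overtake a replicon in two or three days without leaving their cells, so mosquitoes might need these residues too.

I'll first sequence across both codons in the transcript and mosquito lysates, using DNase treatment, RT-PCR and a control without reverse transcriptase. For each changed base, I'll calculate wildtype peak height over total peak height. A growing share would disqualify the luciferase values as mutant fitness and send me to a freshly verified clone to check for contamination. The proteins can wait.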